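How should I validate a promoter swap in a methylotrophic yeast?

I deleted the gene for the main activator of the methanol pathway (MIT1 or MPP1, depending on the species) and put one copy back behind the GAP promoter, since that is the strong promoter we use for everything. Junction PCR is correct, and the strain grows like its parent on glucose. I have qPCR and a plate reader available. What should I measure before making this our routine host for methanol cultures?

Find out how many copies you need, because one probably falls short. The native gene is sharply induced by methanol, whereas GAP-driven supply can drop. With too little activator, cells underexpress both alcohol oxidase, which makes formaldehyde, and dihydroxyacetone synthase (DAS), which consumes it. Expect slow methanol growth in Komagataella phaffii and none in Candida boidinii. Growth on glucose cannot reveal this.

1. Make strains with one, two and perhaps three verified copies. Your control is the deletion complemented under the native promoter.
2. Collect RNA before transfer to methanol and every hour for four hours. Quantify the activator, alcohol oxidase, DAS and FLD1 against ACT1, calibrating all strains to the glucose-grown control. The induced control is the level to match. Finish the series, since a GAP strain can be ahead at one hour and behind afterward.
3. Compare transcripts after two to three hours in 0, 0.01, 0.1 and 1% methanol. Alcohol oxidase and DAS normally peak near 0.1%.
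4. Follow growth for several days, using a pilot to choose each strain's later sampling times.
5. Assay formaldehyde as you go. Mix supernatant 1:1 with Nash reagent, incubate for 30 minutes at 30°C, and read at 410 nm against 0.04–0.2 mM standards, diluting if necessary. A passing peak is normal, persistence suggests imbalance, and none in a nongrowing culture suggests little methanol oxidation.
6. Take the fewest copies that match the control's growth and clearance. Excess activator can also be harmful in C. boidinii.

Two copies can rescue K. phaffii growth without restoring the response to methanol concentration, so keep the native promoter if you need that response. In C. boidinii, even three may not suffice. These expectations rest on a few strains in batch culture, so let your own measurements set the dosage.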